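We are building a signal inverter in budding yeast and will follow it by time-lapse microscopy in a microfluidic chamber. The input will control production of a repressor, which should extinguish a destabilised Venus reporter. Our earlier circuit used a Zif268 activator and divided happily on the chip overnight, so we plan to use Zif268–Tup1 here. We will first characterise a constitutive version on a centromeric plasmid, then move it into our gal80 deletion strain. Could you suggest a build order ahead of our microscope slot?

Put TetR at the centre of the inverter before you clone anything. Imaging needs dividing cells, and constitutive Zif268–Tup1 may never give you a colony to load. It can cripple growth at moderate expression from a centromeric plasmid, however well the activator behaved, and the Sin3 C-terminus does the same. The probable cause is repression of host genes, since a nine-base sequence has dozens of accidental genomic copies. A 19-base tet operator is unlikely to have any, and TetR versions form colonies normally.

I would work in this order.

1. Assemble the fusion with TetR first, then a linker bearing an SV40 nuclear localisation signal, then Tup1. Cyc8 and Mig1 residues 123–504 are comparable alternatives.
2. Use the HAC1 promoter for the constitutive version. That is enough to cut a strong target by around a hundredfold.
3. Drive Venus from TEF1 carrying four tet operators. Image that reporter without repressor to define the on state, since the inserts may shift its output.
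4. If another part of the circuit demands Zif268, make it alongside the TetR construct and hold the microscope booking until you have growth. Do not count on input-controlled or weaker expression to rescue it, as neither is established.
5. Transform the gal80 deletion strain at the outset, with an empty-vector control, and look for colonies in two or three days. A fusion tolerated in one background can slow another.
6. Score cells individually. Expect a dark majority and up to roughly a tenth that are brighter, possibly from plasmid loss. Then supply 50 µM tetracycline and confirm that Venus returns across the population before you connect the input.

This advice rests on limited, qualitative growth observations, and the off-target sites have not been mapped. It supports avoiding direct Zif268–corepressor fusions by default, but a longer zinc-finger array would deserve its own plating test.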